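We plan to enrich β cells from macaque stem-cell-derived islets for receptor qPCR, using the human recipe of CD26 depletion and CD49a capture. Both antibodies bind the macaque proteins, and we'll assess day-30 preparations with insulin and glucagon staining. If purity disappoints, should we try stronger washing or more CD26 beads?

You're exporting a cell definition to another species. Even with antibodies that bind correctly, additional lineages may fit it there. In mouse colon, the usual dendritic cell gate collects certain macrophages because they really do have the required surface profile, and only further markers separate them.

Neither adjustment would reliably remove cells that fit your rule, and you would report their receptors as β-cell receptors. In human preparations, δ cells can be captured alongside β cells. Findings vary among labs, and in macaque this is only a suspicion.

Check it first by staining for insulin and somatostatin with DAPI, counting several hundred separated cells. Then measure SST mRNA in the CD26+, CD49a+ and unbound fractions. Somatostatin-only cells and a CD49a+ peak would support δ carryover, which you should report beside β purity.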